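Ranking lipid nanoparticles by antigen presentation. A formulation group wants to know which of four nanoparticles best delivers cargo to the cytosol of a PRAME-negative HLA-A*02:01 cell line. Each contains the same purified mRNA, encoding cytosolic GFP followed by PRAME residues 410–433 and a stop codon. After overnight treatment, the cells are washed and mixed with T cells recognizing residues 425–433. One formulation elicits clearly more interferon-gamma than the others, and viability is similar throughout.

Most people would titrate the formulations and rank them by T cell response, and here that is the right approach.

Presentation can overstate delivery when cells are bathed in a protein fusion that ends at an epitope's C-terminal anchor. Such a protein can load surface MHC-I from outside. It needs a native downstream tail, usually starting with 13–16 residues, to make presentation depend on cleavage in the cytosol.

This reporter also ends at the anchor, but the material added to the cells is mRNA. The particles contain no epitope that could bind MHC-I. The epitope exists only after the message has reached cytosolic ribosomes, which is the very event being measured. The group can therefore keep its construct and proceed as usual.

1. Measure encapsulated RNA and prepare matched dilution series, so that differences in loading are not mistaken for differences in delivery.
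2. Treat equal numbers of cells for the same time. Include untreated cells and each formulation carrying an irrelevant mRNA, to detect stimulation by the particles themselves.
3. Wash the targets and add T cells at a fixed ratio. Include targets pulsed with minimal peptide to confirm that the T cells respond and to show where the assay saturates.
4. Measure interferon-gamma and viability at every dose. Subtract the matching irrelevant-mRNA background and set aside doses that damage the cells.
5. Fit dose-response curves and compare the RNA doses needed to reach a common response below saturation. Repeat with independent particle batches to estimate uncertainty.
6. Measure GFP in parallel wells as a second readout of translation.

The formulation that reaches the chosen response with the least RNA gives the best functional delivery in this cell line. That result combines uptake, endosomal escape and translation, so attributing the advantage to escape alone would require further measurements.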